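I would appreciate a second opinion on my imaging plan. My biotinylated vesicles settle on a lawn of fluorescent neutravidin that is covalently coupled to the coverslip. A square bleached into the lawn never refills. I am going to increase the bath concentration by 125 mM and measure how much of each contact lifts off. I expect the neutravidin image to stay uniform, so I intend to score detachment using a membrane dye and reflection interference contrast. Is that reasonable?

Yes, that plan fits your system. A lack of bleaching recovery can mislead when bonds are anchored in lipids on both sides. There, blisters stretch the bonds and push them sideways intact, leaving dark holes in a layer that had seemed immobile. Your neutravidin is covalently attached to glass, so it has no fluid anchor on which to slide. It should stay evenly distributed whether or not the membrane above it lifts.

1. Record all three channels before changing the bath, and outline each contact.
2. Add the concentrated solution gently, and film the membrane and interference channels from the start.
3. Identify lifted regions from changes in interference contrast, and confirm the larger ones with lipid z-stacks.
4. Divide lifted area by footprint area at each time point.
5. Repeat with an osmotically matched addition to control for flow and focus drift.

Wherever the membrane rises beyond the reach of the linkers, the connections there must have failed, through unbinding or lipid extraction. The protein image will not distinguish those routes, but it will confirm that your coating remains even.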